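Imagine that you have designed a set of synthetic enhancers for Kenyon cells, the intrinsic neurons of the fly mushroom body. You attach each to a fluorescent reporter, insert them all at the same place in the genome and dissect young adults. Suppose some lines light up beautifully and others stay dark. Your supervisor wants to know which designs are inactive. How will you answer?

First, find the cells. Dark lines in these screens can also lack the Kenyon cell marker Dachshund, and the reporter alone will never tell you that. Co-stain them beside a bright line and the parental stock, and image the entire cluster. If Dachshund is absent throughout the brain, stain again. If the Kenyon cells and their marker look normal, conclude that there is no detectable activity at this age. If other neurons label but the Kenyon region shows neither signal, record the line as inconclusive and try an outcross or independent transformant.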